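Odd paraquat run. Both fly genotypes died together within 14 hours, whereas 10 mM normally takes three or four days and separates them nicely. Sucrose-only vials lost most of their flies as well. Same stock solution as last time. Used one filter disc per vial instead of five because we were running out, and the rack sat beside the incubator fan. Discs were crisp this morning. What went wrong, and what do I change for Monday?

Your flies almost certainly dried out. One disc holds a fifth as much liquid as five, and the fan would have evaporated it quickly. The deaths on sucrose alone and the crisp discs both fit, and 14 hours is typical of desiccation. Discard this run, but keep the paraquat stock.

On Monday, go back to five discs and your usual volume of 10 mM paraquat in sucrose, so the paper is saturated without pools that trap flies. If discs are still short, cut them from filter or blotting sheets, using the same material in every vial. Move the rack away from the fan into a loosely covered box with wet towels, aiming for 60 to 70% humidity. Transfer to freshly prepared vials daily, since topping up drying paper with more paraquat raises the dose. If you starve the flies first, give them water throughout.

Beforehand, leave a couple of sucrose-only vials with spare flies in the new spot overnight. Damp paper and live flies in the morning mean you are ready. If the paper still dries, deliver the paraquat in 1% agar with sucrose, adding it as the agar cools, and pilot the dose because the timing may shift. In the real run, sucrose controls should stay above about 90% survival.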